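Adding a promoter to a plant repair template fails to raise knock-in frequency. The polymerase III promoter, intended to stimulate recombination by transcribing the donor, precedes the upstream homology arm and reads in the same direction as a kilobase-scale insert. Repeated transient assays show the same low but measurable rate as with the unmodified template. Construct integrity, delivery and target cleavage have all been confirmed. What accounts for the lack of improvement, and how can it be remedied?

The most likely cause is the promoter's placement. A U6 promoter reading forward from the upstream arm can do nothing, while the same promoter outside the downstream arm, reading back through the donor, can raise knock-in several-fold. Try that before changing promoter class or returning to a promoterless donor, which may yield few or no stable lines.

Polymerase III does stop at runs of about five or more thymidines in the non-template strand, and sometimes at four. However, the aim is to open the donor duplex, which may not require a full-length transcript, so U6 can help even with a kilobase insert. The mechanism is unproven, and the better end may differ between loci.

Build three matched donors: promoterless, upstream forward and downstream reverse. Flank each whole module, including any promoter, with guide sites to release it from the T-DNA. Compare them side by side with identical nuclease and guides in at least three independent experiments, each with a no-nuclease control, and advance the best. If you cannot screen, choose downstream reverse.

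If neither placement helps, scan both strands for thymidine runs, then perform RT-qPCR in each arm and within the insert. Use DNase-treated RNA, no-RT controls and the promoterless donor, with donor-specific amplicons where possible to exclude endogenous transcripts. The result distinguishes three cases:

1. If RNA drops off early, termination may be limiting. Try a polymerase II promoter, such as 35S or Arabidopsis UBQ10 in dicots or maize ubiquitin in cereals. Test it at each end, add a terminator beyond the opposite arm, and remove any internal polyadenylation signals that the design can spare. Removing the thymidine runs is less attractive because mismatches in the arms can reduce recombination.
2. If there is no RNA even near the start, the promoter may be inactive in this host or incorrectly spaced. Correct the spacing or replace it.
3. If RNA spans the donor, transcription is probably not limiting. Effort is then better spent on a geminiviral replicon to raise donor copy number or a 5' exonuclease fusion to Cas9 to promote resection.

A polymerase II promoter can express a reporter from the unintegrated donor, so score insertion by junction ddPCR with one primer outside the arm, and confirm both junctions by sequencing.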